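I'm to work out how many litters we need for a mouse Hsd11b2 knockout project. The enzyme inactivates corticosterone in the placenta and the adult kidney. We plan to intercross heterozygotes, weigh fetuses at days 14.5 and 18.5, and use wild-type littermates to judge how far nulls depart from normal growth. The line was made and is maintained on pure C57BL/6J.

Mixed background is the usual worry, but a pure line disposes of that.

What bothers me is that the manipulation has a route to my controls. If it shifts them along with the mutants, extra replicates will only sharpen an underestimate. I remember that injected vancomycin, meant as a gut-sparing control for oral dosing in rats, lowers microbial metabolites too, possibly by reaching the intestine in bile.

My route would be the carrier mother and the mutant placentas next door. If whole litters grow slowly, I could report normal growth in stunted nulls.

With Dio3, another gene that inactivates a hormone during pregnancy, wild-type littermates can themselves be delayed or malformed, probably from altered exposure. For our gene that's only a suspicion, so I'll pilot concurrent wild-type × wild-type matings at both ages, matching colony, breeder age and parity. I'll size the study from between-litter variance, counting dams as replicates between crosses. At each age I'll estimate null minus littermate, and littermate minus wild type from wild-type parents, then add them for the total departure.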